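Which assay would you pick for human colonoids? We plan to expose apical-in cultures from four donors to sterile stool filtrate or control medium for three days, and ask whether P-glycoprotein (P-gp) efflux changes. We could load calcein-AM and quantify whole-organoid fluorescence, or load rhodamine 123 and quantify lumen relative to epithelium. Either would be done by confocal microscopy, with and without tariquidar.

Best answer. You are applying a broad stimulus, and one of your readouts depends on the stimulated cells' metabolism. Whenever a treatment changes how a signal gets produced, the underlying process seems to change as well. Soil ecologists meet this when sugar lowers the carbon dioxide released from organic matter. Decomposition need not have slowed, as microbes may be burning sugar while still breaking down that matter for nitrogen.

For you, filtrate is the sugar and fluorescent calcein is the gas. Esterases produce it, so if filtrate induces them, treated colonoids could brighten and you would wrongly report reduced efflux. Tariquidar may not rescue the comparison, because faster hydrolysis can also lower the inhibited-to-vehicle ratio.

Take the rhodamine option. In mice, colonization can induce carboxylesterases strongly alongside P-gp, probably allowing brightness and pumping to rise together. Whether filtrate does this in human cells needs checking, by comparing initial calcein-AM hydrolysis per unit lysate protein. Regardless, your colonoids pump into their own lumen, so whole-organoid brightness cannot give even the sign of the effect. Confirm apical P-gp by staining, then compare the tariquidar-sensitive lumen-to-epithelium rhodamine ratio within each donor.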